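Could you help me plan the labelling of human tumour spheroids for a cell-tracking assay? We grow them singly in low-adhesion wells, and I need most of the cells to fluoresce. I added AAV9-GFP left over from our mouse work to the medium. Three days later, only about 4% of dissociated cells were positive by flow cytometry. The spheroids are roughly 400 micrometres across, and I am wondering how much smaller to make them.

Keep their size for now and test the capsid. AAV9 earned its reputation in animals and often does badly in a dish, so smaller spheroids may be just as dark. AAV6 is a strong candidate, as it works well in kidney cultures and can do so in tumour spheroids. The evidence across tumour types is thin, so your line needs its own screen.

1. Obtain one GFP cassette in AAV6, AAV2 and AAV9, and reserve some wells without vector.
2. Dissociate spare spheroids and count their cells. Dose at 100,000 vector genomes (vg) per cell, dividing the total vg needed by the titre in vg/mL to get millilitres of stock.
3. Treat intact spheroids and flat cultures of the same line. If a capsid also fails on flat cells, spheroid thickness cannot be the whole explanation.
4. After 72 hours, measure the green fraction of live single cells against the untreated wells.
5. Section a few spheroids to see whether the centres are labelled.

Reconsider size only if the best capsid leaves a bright rim around a dark core.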